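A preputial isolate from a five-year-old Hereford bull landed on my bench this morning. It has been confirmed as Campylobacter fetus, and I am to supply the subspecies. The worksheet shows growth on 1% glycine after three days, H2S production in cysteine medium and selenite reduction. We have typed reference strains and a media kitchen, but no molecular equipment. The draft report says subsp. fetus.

I can't sign that yet. Subsp. venerealis can tolerate 1.1% glycine, and its biovar intermedius would give every result on this worksheet. I'll pour plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, counting the blood in the final volume, and call presumptive fetus only if there is clear growth above 1.1%. That cutoff has limited support, so our typed fetus, venerealis and intermedius strains will run alongside. Only the first should exceed it. Meanwhile, my report will read "C. fetus, subspecies undetermined; venerealis not excluded."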